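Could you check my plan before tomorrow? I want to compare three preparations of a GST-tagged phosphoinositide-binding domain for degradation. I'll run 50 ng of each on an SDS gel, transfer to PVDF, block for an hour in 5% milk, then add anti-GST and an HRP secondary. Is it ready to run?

Yes, it is. A coated membrane and a lipid-binding protein do bring to mind the way that a covering layer can hide a target from its probe. In lipid overlays, blocking first can weaken or erase spots, possibly because bulky milk proteins settle over the tiny lipid head groups. That is why the dried membrane in those assays goes straight into blocker already containing the test protein.

For that problem to arise, though, your probe would have to be seeking a spotted lipid. Your membrane carries protein transferred from a gel, and an antibody detects it. This is an ordinary western blot, where blocking first works well. Keep your hour in milk, add the antibodies as planned, and look for bands below the full-length one.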